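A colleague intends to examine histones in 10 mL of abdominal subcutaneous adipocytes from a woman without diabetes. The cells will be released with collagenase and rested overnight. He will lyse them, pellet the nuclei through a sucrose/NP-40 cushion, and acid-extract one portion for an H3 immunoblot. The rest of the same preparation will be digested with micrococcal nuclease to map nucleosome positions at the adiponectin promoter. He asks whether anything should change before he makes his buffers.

The step worth reviewing is the nuclear isolation. With this kind of adipocyte, it gives histone yields that vary from specimen to specimen. When extracted histones are the only product needed, the better default is to homogenize whole cells in 0.33 M sulfuric acid and remove the oil afterwards. That provides two to three times the protein, about two-thirds of it histone by staining, and keeps nearly all H3 and most H2B.

Here, however, the same preparation has to support nuclease mapping. The map depends on DNA being protected by intact nucleosomes. Acid strips histones from DNA, so homogenizing these cells in it would destroy the structures he wants to locate, and extra protein would be no compensation.

His order of work is therefore correct. He should isolate the nuclei, keep them cold, and divide them before any acid is added. The mapping portion goes into nuclease digestion buffer, and only the immunoblot portion is extracted. He can make his buffers and proceed as planned.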